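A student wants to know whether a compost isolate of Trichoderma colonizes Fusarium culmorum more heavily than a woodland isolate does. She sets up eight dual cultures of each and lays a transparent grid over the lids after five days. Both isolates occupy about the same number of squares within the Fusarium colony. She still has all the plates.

Grid counts arise from whatever growth is visible from above.

**What could her counts miss?** They could miss denser mycelium and invasion along the agar beneath Fusarium.

**What should she sample?** She should collect, weigh and homogenize all mycelium within each Fusarium boundary, top to bottom, because plugs can miss patchy growth.

**How should she compare isolates?** She should extract a weighed portion and run absolute qPCR with primers specific to a single-copy Trichoderma target. She then reads copies from a standard curve, scales to the whole colony and compares log10 totals across replicate plates.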